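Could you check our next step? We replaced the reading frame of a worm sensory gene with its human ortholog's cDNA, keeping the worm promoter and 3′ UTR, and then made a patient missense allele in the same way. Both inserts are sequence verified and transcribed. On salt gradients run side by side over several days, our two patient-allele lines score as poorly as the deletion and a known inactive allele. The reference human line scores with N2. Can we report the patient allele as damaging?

Dismissing this as an expression artifact would throw away a usable result and commit you to needless cloning. That worry arises when the reference human cDNA itself behaves like a null between the native promoter and 3′ UTR, which can happen despite correct insertion and transcription. PTEN at daf-18 has that problem, and the remedy there is native promoter, GFP::T2A, PTEN and unc-54 3′ UTR, with the selection cassette retained.

Your reference line scores with N2, however. Your layout therefore supplies enough protein for this behavior, and the inactive allele shows that rescue depends on the protein's activity. Keep your strains and analyze them as usual.

For every plate, calculate (A−B)/(A+B), where A and B are the counts in the salt and control zones. Compare each patient-allele line with the reference human line, using plates as replicates and accounting for assay day. If both deficits comfortably exceed plate variation, report loss of function in this assay. Behavior alone will not tell you whether the substitution reduces activity or stability.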